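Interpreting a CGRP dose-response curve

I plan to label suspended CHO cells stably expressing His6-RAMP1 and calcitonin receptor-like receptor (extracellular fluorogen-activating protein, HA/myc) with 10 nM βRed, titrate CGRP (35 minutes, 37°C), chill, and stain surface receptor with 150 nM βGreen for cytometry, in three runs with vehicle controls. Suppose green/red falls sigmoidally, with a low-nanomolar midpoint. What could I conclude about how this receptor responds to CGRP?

Your ratio depends on βRed marking the receptor initially at the surface and βGreen reporting what remains accessible afterwards. Both are membrane-impermeant, so internalized receptor keeps its red label but cannot turn green, and chilling largely stops further traffic.

One concern is that both dyes compete for the same tag, so leftover βRed could limit green staining. However, βGreen is in 15-fold excess, and incomplete exchange should affect a similar fraction of surface receptors at every dose. That would alter the ratio's scale without creating a CGRP-dependent sigmoid. CGRP could also conceivably obstruct βGreen binding, but the tag folds independently of the peptide-binding site, making substantial interference unlikely. Shedding or degradation should be minor within 35 minutes, and would show as a marked loss of red signal.

You could conclude that CGRP drives concentration-dependent internalization of the tagged receptor, with a low-nanomolar EC50 under these conditions. Normalize to vehicle and plot both channels alongside the ratio, expecting green to fall while red is retained or rises somewhat as internalized dye escapes displacement. The midpoint describes net surface loss at 35 minutes in these cells, so it need not equal binding affinity or cAMP potency, and it doesn't reveal whether the receptor later recycles.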